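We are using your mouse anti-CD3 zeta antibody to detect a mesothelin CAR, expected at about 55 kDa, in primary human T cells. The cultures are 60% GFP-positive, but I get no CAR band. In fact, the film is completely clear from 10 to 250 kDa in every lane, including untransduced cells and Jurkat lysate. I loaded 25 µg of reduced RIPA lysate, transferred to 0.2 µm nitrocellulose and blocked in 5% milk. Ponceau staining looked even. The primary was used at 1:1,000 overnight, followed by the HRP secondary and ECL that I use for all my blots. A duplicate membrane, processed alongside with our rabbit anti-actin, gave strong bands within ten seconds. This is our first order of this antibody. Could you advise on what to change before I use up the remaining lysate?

The likeliest cause is the secondary antibody. If the same HRP secondary detected your rabbit anti-actin, it is presumably anti-rabbit and will not recognize this mouse primary. Please check the label and switch to an HRP anti-mouse IgG. Jurkat and untransduced T cells should both show endogenous CD3 zeta at about 16 kDa, so the completely blank film points to detection and tells you nothing yet about your CAR.

You may not need any more lysate. If you kept the membrane, wash it in TBST, reblock for 30 minutes, and add anti-mouse HRP at about 1:5,000 for an hour at room temperature. Wash three times for 5 to 10 minutes and take exposures from ten seconds to ten minutes. Stripping is unnecessary, although I would repeat the overnight primary if the membrane has been stored for days. Keep azide out of the secondary buffer because it inhibits HRP.

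If you did use an anti-mouse secondary, spot 1 µL of our antibody onto spare nitrocellulose beside another mouse IgG, let it dry, block, and apply the secondary and ECL. Two blank spots implicate the secondary, while a signal only from the other IgG suggests a problem with our vial or an isotype mismatch. If both appear, try the primary at 1:250 to 1:500 in 5% BSA on Jurkat lysate alone. Should that remain blank, send us the lot number and images so we can investigate the antibody.

Once endogenous zeta appears, look for a band near 55 kDa found only in the transduced cells, possibly running higher through glycosylation. If only the endogenous band shows, check that the datasheet places the epitope in the cytoplasmic tail, the only part of zeta in a standard CAR. Staining live cells with labeled mesothelin will then check CAR expression independently, since GFP alone does not establish it.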